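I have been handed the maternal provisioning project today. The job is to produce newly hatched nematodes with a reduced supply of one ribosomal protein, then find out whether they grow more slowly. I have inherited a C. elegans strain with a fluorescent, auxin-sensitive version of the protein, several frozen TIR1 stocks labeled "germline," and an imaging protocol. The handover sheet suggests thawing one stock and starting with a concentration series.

My first decision is really which stock to thaw. "Germline" could mean *gld-1p*, which can leave offspring undepleted even on 1 mM auxin, and titrating would then waste weeks. I want *sun-1p*, whose activity extends into early embryos. I'll move L4 mothers onto 250 µM for 24 hours and compare their hatchlings' fluorescence with that of untreated siblings' offspring, since the evidence covers just one protein. A loss of roughly a tenth would count as success. I must catch the slower growth in the first hours, because it fades as L1 larvae replenish the protein.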